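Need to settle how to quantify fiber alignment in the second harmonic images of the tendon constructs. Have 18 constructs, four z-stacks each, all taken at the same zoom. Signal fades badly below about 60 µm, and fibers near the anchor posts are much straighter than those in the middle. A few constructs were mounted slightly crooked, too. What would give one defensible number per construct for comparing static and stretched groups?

I'll use the 2D orientation order parameter in the central region, measured about each stack's own mean fiber direction. It runs from 0 for random to 1 for parallel, and in-plane mounting rotation doesn't affect it.

For sampling, I'll keep stacks within the middle half of the post-to-post span, since the posts align fibers even without stretching. I'll use a fixed depth of about 10 to 50 µm below the local surface, which avoids both the surface layer and the fading signal. Any stacks tilted in z need leveling first.

OrientationJ in Fiji will give local angles slice by slice, with one tensor window of about a fiber's width and one background masking rule, both fixed while blinded. For each stack, I'll double the angles and take their mean resultant length, which is the order parameter. Averaging the stack scores gives one number per construct, for a total n of 18. I'll compare groups by Welch's t-test, showing every construct and the difference with its 95% confidence interval.

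Repeating this at 10 to 30 µm will show whether fading affects the conclusion. First, though, I need to check stack positions. If some constructs lack central stacks, I'll reimage them or use a region sampled in all 18.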